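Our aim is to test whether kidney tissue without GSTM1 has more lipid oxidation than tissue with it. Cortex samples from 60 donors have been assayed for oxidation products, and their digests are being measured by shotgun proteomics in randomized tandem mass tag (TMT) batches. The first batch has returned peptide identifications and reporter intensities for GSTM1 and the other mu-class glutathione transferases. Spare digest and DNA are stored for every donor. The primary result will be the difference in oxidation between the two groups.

Grouping donors by peptide detection would put people who lack GSTM1 into the positive group, distorting the comparison or leaving no negative group at all. Even in separate runs, an absent member of a close protein family can yield several unique peptides. There, patchy coverage of its distinguishable sequence together with trace abundance suggests absence. In mixed TMT batches, however, negative channels can show about nine tenths of the detected peptides, probably through co-isolation and reporter interference. Coverage will therefore play no part in grouping.

1. We will identify donors with homozygous GSTM1 deletions from DNA and include such negatives in every batch, repeating the first batch if necessary.

2. For each GSTM1-exclusive peptide, we will divide each donor's loading-normalized intensity by that of the negatives in the same batch.

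3. Consistently elevated donors will be provisionally positive, those at background provisionally negative, and the remainder unresolved. Separation can approach tenfold but shrink to about twofold, so no fixed ratio will apply across batches.

4. We will confirm calls by genomic sequencing or a specific antibody.

Only then will we compare oxidation, reporting how the estimate changes when unresolved donors join either group.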